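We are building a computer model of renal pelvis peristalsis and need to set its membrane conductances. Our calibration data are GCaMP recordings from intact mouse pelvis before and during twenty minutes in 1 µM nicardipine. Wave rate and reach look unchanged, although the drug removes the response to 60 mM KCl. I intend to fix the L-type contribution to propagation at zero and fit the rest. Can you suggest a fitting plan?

Leave that parameter free for now. Nicardipine may spare Cav1.3 during spontaneous activity, and your KCl check cannot exclude this, because depolarisation makes block stronger. Had you used 1 µM isradipine, you might have lost the waves and fitted a dominant L-type current, although that drug also blocks T-type channels.

First collect vehicle-controlled frequency and propagation curves for both drugs and the selective T-type inhibitor TTA-A2, at each decade from 1 nM to 10 µM. Fit them jointly. If the dihydropyridines disagree, retain Cav1.3, T-type and mixed versions of the model, since the explanation remains unsettled.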